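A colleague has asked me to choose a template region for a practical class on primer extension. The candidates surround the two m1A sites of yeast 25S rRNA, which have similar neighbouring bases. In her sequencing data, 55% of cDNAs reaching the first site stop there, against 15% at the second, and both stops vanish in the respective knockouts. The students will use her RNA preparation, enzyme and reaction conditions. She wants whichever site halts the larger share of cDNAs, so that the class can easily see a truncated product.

My first thought is whether these two percentages can fairly be compared. If she wanted to know which site carries more m1A, they could not. The enzyme passes some methylated bases without leaving a trace, and it can do so more at one site than at another with similar neighbours.

But she is asking how often the enzyme stops, and that is the quantity she measured. I am making no conversion from signal to occupancy. Whether the first site stops more cDNAs because it is more methylated or because it is harder to bypass, the students get the same product. They are also using the same RNA and reaction, so her rates should be a good guide.

I will rank by arrest and choose the first site. Mismatches can stay out of the calculation because they do not shorten the cDNA. I will order a labelled primer that anneals a short distance downstream, include the knockout as a negative lane, and run one gel before the class. The handout will call it the stronger stop.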